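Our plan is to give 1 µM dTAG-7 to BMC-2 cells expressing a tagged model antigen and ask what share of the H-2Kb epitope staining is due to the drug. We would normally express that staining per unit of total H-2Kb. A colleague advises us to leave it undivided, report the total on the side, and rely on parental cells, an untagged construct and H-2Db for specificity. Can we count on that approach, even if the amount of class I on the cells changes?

Yes. The undivided comparison shows whether the specific complex increases regardless of what the total does, as follows from what each stain contains.

The complex antibody gives a reading F = B + kC, where B is background, C is the number of specific complexes per cell, and k is fixed by the staining and instrument settings. Antigen-free cells have no such complexes, so staining them gives B. Subtraction leaves S = kC, and therefore S(treated)/S(untreated) is the fold change in complexes. Call it f.

The total H-2Kb stain counts those complexes along with every other surface H-2Kb molecule. Call its fold change g. Normalizing yields f/g, which equals f only when g is 1. In this system g exceeds 1, because degrading the antigen raises total H-2Kb, probably by relieving a limited peptide supply. The ratio thus understates induction by the factor g, and insisting that g equal 1 would reject a real response.

Specificity needs comparisons that the response leaves alone. Neither allotype changes in treated parental cells, H-2Db stays flat in expressing cells, and the extra presentation depends on degradation through the tag. Your colleague's three controls test exactly these points.

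Treat parental, tagged and untagged cells with 1 µM dTAG-7 or 0.1% DMSO for periods from 30 minutes to 30 hours. Include two hours, when the complex peaks, because a late endpoint underestimates it. Stain separately for the complex, H-2Kb and H-2Db, and measure antigen abundance. Subtract B and calculate the drug-dependent share as 100 × (1 − untreated/treated), which is 100 × (1 − 1/f). Report g separately.

If totals rise in parental cells, pursue a broader drug effect. If both allotypes rise only in expressing cells, consider additional target peptides or effects of losing the target. If parental totals, H-2Db and the untagged antigen's abundance and presentation are unchanged, report the share as specific, degrader-dependent presentation.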